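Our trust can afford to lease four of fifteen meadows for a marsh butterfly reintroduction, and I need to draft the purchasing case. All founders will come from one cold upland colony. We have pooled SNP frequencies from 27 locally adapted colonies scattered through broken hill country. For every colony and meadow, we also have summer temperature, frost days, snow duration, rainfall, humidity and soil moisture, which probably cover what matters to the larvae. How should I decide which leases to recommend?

The leases depend on a sound ranking of establishment prospects, so build that first, using geometric genomic offset with each variable fitted separately.

Your climate variables are probably correlated. With 27 colonies, a joint latent factor mixed model (LFMM) divides effects among them noisily, and can rank meadows worse than plain environmental distance. Separate fits count shared effects repeatedly, but that tends to cost less.

1. Standardize the colony variables, and apply that scaling to the meadows.
2. Choose K from a genetic PCA, keeping all SNPs that pass quality and frequency filters.
3. With frequencies Y and environments X, run LEA's `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B` for each variable k.
4. Bind the results into B, with L SNP rows and six columns.
5. Calculate dᵀBᵀBd/L, where d holds a meadow's environmental differences from the source. Lower is better.

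The advantage of separate fits is unvalidated in the field, so repeat while omitting each colony, and compare with squared Euclidean distance. Recommend meadows that stay near the top, letting price and habitat condition settle close calls. Do not present offsets to the trustees as probabilities of success.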